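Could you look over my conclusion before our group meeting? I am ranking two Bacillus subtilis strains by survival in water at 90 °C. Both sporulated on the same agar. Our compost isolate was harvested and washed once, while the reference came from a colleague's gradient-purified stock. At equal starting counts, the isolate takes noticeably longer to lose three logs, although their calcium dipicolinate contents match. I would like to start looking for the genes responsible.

Wet-heat survival curves reflect how spores were cleaned as well as their strain. Lightly washed spores, particularly from agar, outlast purified ones even when calcium dipicolinate, core water and germination match. Your isolate's advantage could therefore come from its single wash.

Before pursuing genes, grow at least two independent harvests per strain and purify them all identically. Match counts, cold storage and preheating, repeat the 90 °C curves, and read the three-log times directly. No established factor can correct your existing data. Pursue the difference only if it persists.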